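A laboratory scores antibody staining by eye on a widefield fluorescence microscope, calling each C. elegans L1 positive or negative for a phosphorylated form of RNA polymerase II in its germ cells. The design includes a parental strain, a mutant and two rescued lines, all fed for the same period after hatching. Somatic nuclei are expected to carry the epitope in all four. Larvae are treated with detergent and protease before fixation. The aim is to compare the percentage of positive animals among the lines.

The usual approach gives every line the digestion that suits the parent, but this lets differences in permeability pass for biology. A larva scores positive only if it has the epitope and admits antibody. If these are independent, then:

observed positive fraction = true positive fraction × permeable fraction.

The last term depends on both strain and time. Even without a recognized cuticle defect, one line may be ready at 7 minutes while another requires 15–30. An early common stop shrinks that term for slow lines, and a late one may leave fast lines in pieces. Counting more animals corrects neither problem. To make the term comparable, end each digest at the same physical state.

Begin with a trial preparation of each line. Rinse evenly sized pellets in water, using about 5 µL and at most 40 µL, since bigger pellets seem to digest faster. Incubate for exactly 2 minutes in 200 µL of just-thawed 20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT and 3% sucrose. Top up with 800 µL egg buffer, pellet for 1 minute at 16,000 × g, and rinse five times in egg buffer. Resuspend in 100 µL of room-temperature egg buffer containing 15 mg/mL pronase E, and syringe through a 25-gauge needle a few times per minute.

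Now comes the deciding step. Every few minutes, put 1–2 µL from each tube under the dissecting microscope. When fragments and free cells, a fine dust at 100×, start to build up, halt that tube alone with 900 µL L-15 supplemented with fetal bovine serum. Record its time, pellet for 3 minutes at 1,300 × g, rinse twice in that medium, then fix and stain.

Somatic staining identifies the permeable animals, so calculate:

estimated positive fraction = larvae with germ cell and neighboring somatic staining ÷ all larvae with neighboring somatic staining.

A line that stays intact through 30 minutes and fails to stain yields no estimate and calls for an independently built replacement. Because the timings are bench experience without systematic testing, see whether one line's percentage shifts with digestion time between replicates.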